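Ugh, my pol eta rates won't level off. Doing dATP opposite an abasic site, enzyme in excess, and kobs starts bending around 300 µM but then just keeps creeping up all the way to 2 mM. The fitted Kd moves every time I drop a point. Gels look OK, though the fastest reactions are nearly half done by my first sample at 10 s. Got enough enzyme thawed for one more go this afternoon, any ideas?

My best bet is that dATP is changing your free magnesium, or adding a weak second component to the curve, and the poorly defined fast rates are making the fit unstable. Half done at 10 s means about 0.07/s, which you can still measure by hand. I'd consider these causes in order:

1. Free magnesium varies across the series. dATP binds it roughly one to one, and either too little or too much can slow the enzyme. Keep your usual MgCl2 as the baseline, add extra equal to the dATP, and check that the stock is near pH 7.

2. The fast time courses are underdetermined. Sample at 5, 10, 15, 25, 45, 90 and 300 s, going longer at low dATP. Preload tubes with formamide and excess EDTA, and let the amplitude float when fitting. Otherwise, a rising endpoint can masquerade as a rising rate.

3. The reaction has two phases or makes longer products. Count every extended band as product and inspect the residuals. If the template base after the lesion is T, dATP could also be entering by misalignment, with a different concentration dependence.

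4. Binding is simply weak. With a Kd of 300 µM, you reach only 77% of the maximum at 1 mM and 87% at 2 mM, so some creep is expected.

Check that last possibility before using any enzyme: refit the existing time courses with free amplitudes and overlay a hyperbola. Random scatter means you probably just need better rates, whereas a systematic rise above the curve suggests a second effect.

This afternoon, run 50, 150, 300, 600, 1200, 2000 and 4000 µM with matched magnesium and earlier sampling. Include 2 mM under the old conditions to test the magnesium explanation directly, and spend any spare enzyme duplicating the top two.

If it still won't saturate, report kpol/Kd from the initial slope, with lower limits for kpol and the apparent Kd. A long shot is that a second, weakly bound dATP speeds insertion after the active site fills, so measure binding separately before calling that midpoint an affinity.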